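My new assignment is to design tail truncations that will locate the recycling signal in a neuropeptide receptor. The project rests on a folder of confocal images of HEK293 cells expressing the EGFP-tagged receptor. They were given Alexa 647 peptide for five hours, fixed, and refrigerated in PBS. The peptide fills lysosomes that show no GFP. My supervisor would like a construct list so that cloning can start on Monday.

These constructs only make sense if the full-length receptor really avoids lysosomes. All I know is that I cannot see it there. EGFP is at least tenfold dimmer at lysosomal pH, the peptide's dye stays bright, and even a tail tag can meet acid once it enters intraluminal vesicles.

It is tempting to think that fixed cells sitting in PBS must be neutral throughout. However, GFP can stay masked under just those conditions and appear after permeabilization. The support for this is thin, and residual acid is only the suspected cause, so I will test our receptor before ordering primers.

1. I will mark lysosomes with fixable dextran, allowing one hour for loading and six for the chase, and repeat the peptide uptake. Controls will omit either peptide or transfection.
2. I will fix two sets of dishes in 4% paraformaldehyde for 15 minutes.
3. One set will get the decisive treatment, which is 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature, followed by LAMP-1 staining. The other will stay unpermeabilized.
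4. I will photograph both in neutral buffer with matching acquisition and display settings.
5. I will subtract background and compare GFP within dextran masks. Switching to LAMP-1 masks for one set would add late endosomes and could fake a gain.
6. I will track total receptor for 24 hours by immunoblot, with a probe that the peptide does not block. Falling levels would favour degradation, but flat levels would not disprove delivery.

Should saponin uncover GFP, the wild-type tag already reaches lysosomes, and we must rethink what the truncations would measure. Should it uncover nothing, the tag might have been digested, so I will try lysosomal protease inhibitors and an anti-receptor stain, recording "not detected after permeabilization". If those checks are also negative, I will draw up the constructs.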